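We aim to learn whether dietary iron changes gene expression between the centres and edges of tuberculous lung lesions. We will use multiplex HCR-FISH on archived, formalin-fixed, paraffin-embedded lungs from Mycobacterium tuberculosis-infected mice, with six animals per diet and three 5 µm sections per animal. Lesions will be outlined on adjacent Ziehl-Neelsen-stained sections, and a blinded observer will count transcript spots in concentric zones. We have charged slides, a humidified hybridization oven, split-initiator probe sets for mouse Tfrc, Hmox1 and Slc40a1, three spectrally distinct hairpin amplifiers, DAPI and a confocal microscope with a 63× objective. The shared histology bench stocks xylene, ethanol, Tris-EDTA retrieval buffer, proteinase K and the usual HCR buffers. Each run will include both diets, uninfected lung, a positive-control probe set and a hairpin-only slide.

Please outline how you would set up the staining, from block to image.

Spot counting works when bright puncta are transcripts and the background is similar across the regions compared. Tuberculous lesions may meet neither condition. Fixed lung already fluoresces, and lesion macrophages can contain granules of oxidized lipid pigment that resemble HCR spots. Because these may vary with both iron loading and distance from the centre, they could imitate the very effect being sought. I cannot tell how bright they will be in these blocks, but a separate hairpin-only slide would reveal them without identifying the false spots in an experimental section, and blinding would not help.

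RNA decay in the archive worries me less because the positive control should expose it, and including both diets in each run covers batch effects. The mycobacterial wall needs no special treatment, since all three targets are mouse transcripts. Cell density does matter, however, as a necrotic centre could appear to downregulate everything simply because few intact cells remain.

I would cut the 5 µm sections onto charged slides, bake for an hour at 60 °C, dewax in xylene and rehydrate through ethanol. Retrieve in Tris-EDTA at about 95 °C for 15 minutes, then digest with 10 µg/mL proteinase K for ten minutes at 37 °C. Prehybridize, hybridize overnight at 37 °C in the humidified oven, and wash through graded probe wash buffer into 5× SSCT. Snap-cool the hairpins separately, amplify in the dark at room temperature for about 90 minutes to keep spots discrete, then wash, stain with DAPI and mount. Collect 63× z-stacks at fixed settings across the zones mapped from the Ziehl-Neelsen sections. In every field, also record a spectral channel containing no amplifier dye and exclude puncta that appear in it, using thresholds set on hairpin-only lesions from both diets. Report the remaining spots per intact nucleus, comparing centre-to-edge differences with the mouse as the replicate.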